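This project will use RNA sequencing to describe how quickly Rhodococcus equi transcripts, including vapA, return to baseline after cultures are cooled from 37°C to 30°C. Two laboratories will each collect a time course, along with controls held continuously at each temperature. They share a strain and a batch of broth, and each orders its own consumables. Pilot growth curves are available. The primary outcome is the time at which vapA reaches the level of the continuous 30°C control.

The outcome depends on the 30°C control being fully repressed. Plastic vessels can keep vapA mRNA tens of times above its level in glass at that temperature, which could make recovery seem early or leave cooled cultures on a false plateau. Library normalization cannot remove real expression, and a laboratory term in the model cannot recover a baseline that was never measured.

1. Both sites will use glass for all starters, controls and time courses, and the sample sheet will record the vessel. Ordering the same plastic product would be insufficient, because its lots may differ.
2. Starters will grow overnight in brain heart infusion at about pH 7, 30°C and 200 rpm. They will be diluted to an OD600 of 0.1, using 25 ml per loosely capped 250 ml flask and three independent cultures per condition.
3. Controls will be sampled at growth phases matching the time points. Staff will confirm that pH has not dropped and stabilize RNA immediately, limiting live cells' time in plastic to transfers and brief centrifugation.
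4. Counts will be normalized for library size and composition. Before fitting any time course, we will check that vapA differs between the constant-temperature controls on the order of a hundredfold, with final limits set from our own replicates. A small contrast will prompt a check of the vessels first.
5. Each time point will be expressed as log2(normalized count / mean normalized count of its 30°C glass controls). Recovery will be the first time after which this value stays within the controls' replicate range.
6. A site that must use plastic will first grow several vessels per lot beside glass at 30°C, with identical fill and shaking. Only lots agreeing within replicate variation will be admitted, and their numbers will be logged. Autoclaved, siliconized or PTFE vessels will face the same test.

Evidence for the vessel effect is limited to overnight tube cultures, and its mechanism and size in flasks or growing cells are unknown. We will therefore apply no numerical correction, and we will not assume that other genes are affected without a direct comparison.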